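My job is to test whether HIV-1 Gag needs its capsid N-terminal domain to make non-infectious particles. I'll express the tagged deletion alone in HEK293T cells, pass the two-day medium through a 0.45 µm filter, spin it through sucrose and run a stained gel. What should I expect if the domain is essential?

My first thought is an empty lane. But I'm selecting by size and sedimentation, properties that many things share. A measurement that takes in the target's surroundings can stay large when the target is missing. Calipers do this on a mouse's cheek, where muscle can register as tumor volume with hardly any tumor present.

My equivalent of muscle would probably be Gag clumped on cast-off membrane. An essential domain could then look optional.

So I should be prepared for a band either way. This deletion can give one strong enough for Coomassie without recognizable particles, though the evidence is narrow. Only seeing the structures will answer the question. I'll fix producer cells at harvest for thin-section electron microscopy, with empty-vector and full-length controls, and repeat the transfection independently. Full-length should show dense shells about 100 nm across. If the mutant shows only broad patches, and imaging its pellet reveals no particles either, I'll conclude that the domain is needed under these conditions.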